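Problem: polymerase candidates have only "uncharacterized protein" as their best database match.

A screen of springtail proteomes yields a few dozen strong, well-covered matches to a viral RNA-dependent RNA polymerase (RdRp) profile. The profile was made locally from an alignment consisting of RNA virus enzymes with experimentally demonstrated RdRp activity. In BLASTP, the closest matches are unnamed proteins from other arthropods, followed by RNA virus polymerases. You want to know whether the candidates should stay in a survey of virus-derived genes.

Most people would keep the strong matches and move on to routine validation, and that is correct here. High scores become misleading when a profile was trained partly on reverse transcriptase (RT) relatives, as has happened with Pfam's PF05919 and PF00680. Such an alignment must be divided by phylogeny and rebuilt as competing profiles. Every sequence behind this profile is a demonstrated viral RdRp, so it needs no rebuilding.

The unnamed arthropod matches are no reason for rejection. They may themselves be viral polymerases that nobody has labelled.

Continue with the ordinary checks. Compare the candidates against RTs, and remove any with a strong RT match or an RT-like PalmScan core. Ask for at least two further kinds of support, for example an RdRp core in PalmScan and a BLASTP bit score above 50 against a known RdRp. These are rules of thumb, and they draw on overlapping evidence. Place the survivors in a tree containing both viral and RT references, and call a locus endogenous only after finding springtail DNA flanking it.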